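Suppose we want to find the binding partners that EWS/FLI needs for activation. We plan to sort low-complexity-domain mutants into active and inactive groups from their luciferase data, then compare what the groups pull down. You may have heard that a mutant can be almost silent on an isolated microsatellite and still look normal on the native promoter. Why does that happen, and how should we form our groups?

The cause is not settled. We know it happens with DAF at NR0B1 in HEK293-EBNA cells, but the two reporters differ in both flanking DNA and core promoter. Neighboring factors may make up for the weakened domain. The mutant might instead prefer the native core promoter, or work through sites outside the repeat. Delete the repeat from each reporter, and give it credit only if induction falls.

Now think about your pull-downs. In sarcoma cells, DAF turns on roughly half as many microsatellite targets as wild type and does not restore colonies. The isolated repeat would put it in your inactive group, and the native promoter would put it with wild type. Either way, you would be interpreting its partners under the wrong label.

So measure every mutant on both reporters, at protein levels comparable to wild type, and keep the scores apart. Give the discordant mutants their own group, and test endogenous targets by depletion and rescue in A673 before you treat any mutant as fully functional.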